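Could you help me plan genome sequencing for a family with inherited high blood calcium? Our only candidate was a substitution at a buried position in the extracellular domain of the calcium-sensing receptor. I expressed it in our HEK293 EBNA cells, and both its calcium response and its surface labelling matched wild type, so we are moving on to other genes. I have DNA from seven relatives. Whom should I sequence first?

Retest your candidate before choosing anyone. Protein-production cells can make a faulty receptor signal and reach the surface normally, perhaps by helping it fold. How often this happens is unknown.

Repeat your assay in parathyroid-derived cells, or the closest workable model, and an unrelated non-production line. In each, calculate (variant − empty vector)/(wild type − empty vector) from transfection-corrected responses. Judge it against benign and pathogenic controls, ideally including a mild folding mutant that must fail. Call it functionally normal only if both hosts pass it. If both fail it, it remains your leading candidate.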